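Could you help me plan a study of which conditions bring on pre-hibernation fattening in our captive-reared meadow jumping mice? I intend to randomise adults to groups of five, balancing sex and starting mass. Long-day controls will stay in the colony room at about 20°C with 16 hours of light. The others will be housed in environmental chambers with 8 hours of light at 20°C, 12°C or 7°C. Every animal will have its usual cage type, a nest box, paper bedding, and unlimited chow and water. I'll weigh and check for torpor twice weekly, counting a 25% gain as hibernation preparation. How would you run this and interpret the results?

Let's draw the comparisons first. Long against short days at 20°C tests photoperiod, and the three short-day groups test what cold adds. Only the first comparison also changes housing, so we should ask what a chamber does besides setting light and temperature.

It adds fan noise, vibration and different airflow and humidity. Could those make a mouse fat? We'd need about 4–5 g on a roughly 18 g animal. With familiar cages, bedding and food, and unlimited chow in both places, we'd expect a small, brief disturbance, more likely a loss. A sustained 25% gain is very unlikely to come from the enclosure, whereas shortening days are a natural cue for fattening in this species.

Next we have light that we didn't intend. Indicator lamps or opening a door during the dark phase could weaken the short-day signal. That's easily avoided by covering displays, matching cage-level brightness and doing all checks during lights-on.

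Then we have nests and handling. Paper and nest boxes buffer the cold, so our temperatures describe the surroundings, which is fine with equal bedding. Weighing can rouse torpid animals, so we check torpor first. Twice-weekly checks will miss short bouts, but should readily capture fattening that takes a couple of weeks.

We can run this as planned. We'd house animals singly, take two weeks of baseline weights, log chamber conditions and follow them for roughly two to three months. We'd score each animal's peak gain and time to reach 25%, because mass falls once hibernation starts. We'd expect most long-day controls to stay fairly stable and fattening to appear under short days. Fattening at 20°C would show that short days suffice without cold, while earlier or more frequent fattening at 12°C or 7°C would show that cold promotes it. If only the cold groups fatten, we'd conclude that cold is needed under short days, and add a long-day cold group to learn whether it works alone.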